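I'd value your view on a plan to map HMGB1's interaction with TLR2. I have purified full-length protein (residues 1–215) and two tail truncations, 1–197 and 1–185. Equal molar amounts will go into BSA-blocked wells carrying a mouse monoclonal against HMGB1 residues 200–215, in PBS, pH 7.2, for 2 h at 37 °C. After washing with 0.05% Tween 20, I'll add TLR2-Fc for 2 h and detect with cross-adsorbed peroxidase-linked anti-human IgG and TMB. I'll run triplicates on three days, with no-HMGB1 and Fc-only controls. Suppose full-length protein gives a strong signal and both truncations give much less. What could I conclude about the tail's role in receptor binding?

My first thought is whether the three proteins will end up on the plate in equal amounts, because the TLR2 signal depends on how much HMGB1 is there to bind. With passive coating, I would wonder how much removing the acidic tail changed adsorption. Here, though, the wells are blocked, and retention depends on an antibody against residues 200–215. One truncation ends at 197 and the other at 185, so neither contains any of that epitope.

That means the full-length protein will be captured, while both truncations will mostly leave with the first wash. Adding equal molar amounts doesn't help. You would get a strong full-length signal and two signals near background even if the truncations bound TLR2 just as well, or better.

Would the controls reveal this? The no-HMGB1 wells measure receptor sticking to the antibody and blocker, and the Fc-only wells measure binding through the tag. Neither tells you how much HMGB1 was retained, and three days of triplicates would simply reproduce the same difference. The full-length result is still useful: with clean controls, it supports binding of TLR2 to the captured protein.

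To compare the constructs, I would capture through something they all share, such as an identical N-terminal tag or an antibody to a common region that doesn't obstruct receptor binding. I would confirm similar loading in parallel wells with an antibody against a second shared epitope, then titrate TLR2-Fc. Direct coating would also work with that same loading check. If the truncations still gave less signal at matched loading, you would have evidence that the tail contributes.

As planned, you could conclude nothing about the tail's role in receptor binding, because the missing epitope already predicts the result. Change the capture step before running it.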